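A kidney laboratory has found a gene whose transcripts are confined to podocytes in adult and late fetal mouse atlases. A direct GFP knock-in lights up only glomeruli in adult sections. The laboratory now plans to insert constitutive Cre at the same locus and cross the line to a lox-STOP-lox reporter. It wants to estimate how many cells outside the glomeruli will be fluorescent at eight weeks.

GFP made directly from a locus decays and is diluted once transcription stops. Cre instead leaves a DNA change that is copied at every division. An adult cell therefore stays unlabeled only if its lineage escaped recombination at every stage.

Let p(s) be the probability that a still unrecombined lineage recombines during stage s. The expected labeled fraction is then:

F = 1 − [1 − p(1)] × [1 − p(2)] × … × [1 − p(n)].

The atlases and GFP sections inform only the last few terms. If p approaches 1 at any stage whose cells found the whole body, F approaches 1 in every organ, whatever happens later.

Mouse Tnfrsf17 (BCMA) illustrates the size of the error. Its adult expression is limited to antibody-secreting cells, typically under 1% of spleen, yet constitutive BCMA-Cre labels the whole animal. The likely cause, inferred from embryo transcriptomes, is brief transcription at the 4- to 8-cell stages. The procedure follows from the need to examine the missing terms.

1. Look up the podocyte gene in oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae and blastocysts. Do not pool stages, because averaging can hide a short peak.

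2. Continue through implantation and early post-implantation development. Constitutive Slc16a2-Cre leaves blastocysts unlabeled but marks virtually everything by midgestation, so a clean early profile is insufficient.

3. If early transcripts appear, plan for mosaic or widespread labeling. Use the GFP allele for visualization, and consider adult-induced CreERT2, with uninduced controls, for tracing or deletion.

4. Measure F in the first reporter litter before expanding the colony, since no established threshold converts transcript abundance into p. Compare kidney, blood and liver with Cre-negative reporter littermates. Broad signal only in carriers points to embryonic activity, while signal in noncarriers points to parental germline recombination or maternal carryover.

Until then, the laboratory cannot assume that labeling outside glomeruli will be rare.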